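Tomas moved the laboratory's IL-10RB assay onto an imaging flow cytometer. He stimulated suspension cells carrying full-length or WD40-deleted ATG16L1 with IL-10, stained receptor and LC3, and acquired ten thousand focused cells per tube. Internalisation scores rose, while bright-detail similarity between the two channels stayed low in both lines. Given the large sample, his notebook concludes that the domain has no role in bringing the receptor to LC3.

The conclusion does not follow. A cytometer still takes one snapshot per cell, and IL-10RB probably spends too little time with LC3 to register in most snapshots. Ten thousand cells simply give a precise measurement of background.

Tomas should preincubate both lines with bafilomycin A1, starting at 75–100 nM for one to two hours, and then add 50 ng/ml IL-10 for 30 minutes without washing out the drug. Slower turnover should let the overlap build up. He need not reject the drug because it inhibits WD40-dependent lipidation driven by the V-ATPase, since IL-10RB overlap persists under it and still depends on the domain.

He should use spot masks to obtain double-positive receptor spots over total receptor spots, and report both that fraction and the total. Drug-only tubes and shifted-channel images matter here, because extra autophagosomes easily coincide with receptor at this resolution.

These conditions are unvalidated on his instrument. He should seek the shortest exposure that distinguishes the lines, and check by confocal microscopy if none does.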